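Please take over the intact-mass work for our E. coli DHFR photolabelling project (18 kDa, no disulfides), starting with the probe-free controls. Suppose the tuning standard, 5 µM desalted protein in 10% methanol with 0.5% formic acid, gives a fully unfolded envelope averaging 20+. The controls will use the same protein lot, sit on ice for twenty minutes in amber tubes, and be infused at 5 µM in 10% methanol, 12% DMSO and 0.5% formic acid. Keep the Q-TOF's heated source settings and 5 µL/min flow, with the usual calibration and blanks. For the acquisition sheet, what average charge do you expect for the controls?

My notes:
The only chemical difference from the standard is 12% DMSO, so I need to work out what that does to a chain that is already unfolded. Twenty minutes on ice in the dark, without probe, should cause no appreciable modification, and 0.5% formic acid will keep the protein denatured. Even a little methionine oxidation would add mass without moving the envelope much.

My first thought is supercharging, since DMSO at this level can raise the charge of proteins sprayed from native solutions. Much of that comes from unfolding as DMSO accumulates in the droplet, though, and here there is nothing left to unfold. DHFR also has only about twenty-one basic sites, counting histidines and the amino terminus. At 20+, near m/z 900, it is already heavily loaded. Surface tension offers no help either, because DMSO's is well below that of the water dominating the standard's late droplets.

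Proton transfer looks more important. Twelve percent is about 1.7 M, against roughly 0.13 M formic acid and 5 µM protein. DMSO boils at 189 °C, so water and methanol leave first and the ions emerge from DMSO-rich droplets into DMSO vapour. Its gas-phase basicity exceeds methanol's by around 130 kJ/mol and water's by nearly 200. The last few protons on a 20+ chain are weakened by repulsion from all the others, and a base that strong should remove some. Experimental results are mixed, though, and not every lab sees charge fall at this DMSO level. Arginines and well-separated lysines should keep theirs, which limits the fall.

Could the heated source clear the DMSO before it matters? At 5 µL/min I am delivering about 8 µmol of it each minute, and heating keeps that vapour around the ions. It should reduce adducts, but departing DMSO can carry protons away too.

I will enter about 17+, near m/z 1060, with 15+ to 19+ plausible and the deconvoluted mass unchanged. I am moderately confident of the downward shift and less sure of its size. I will acquire across m/z 600 to 2500 to cover that uncertainty.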